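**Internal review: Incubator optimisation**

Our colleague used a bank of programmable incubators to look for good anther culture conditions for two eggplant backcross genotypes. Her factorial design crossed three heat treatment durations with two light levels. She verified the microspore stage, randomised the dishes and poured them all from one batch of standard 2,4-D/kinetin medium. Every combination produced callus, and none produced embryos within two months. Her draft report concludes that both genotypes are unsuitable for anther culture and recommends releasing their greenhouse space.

Keep the donor plants for one more experiment. Although the design covers six environments, all six share an induction medium, and that choice can determine whether an anther makes callus or embryos. The results show only that these genotypes failed on this formulation. Further incubator settings or more replicates would leave that question open.

Make medium the next factor. Compare the existing recipe with an auxin-free one containing 2.2 g/L MS with vitamins, 15 g/L sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite. Genotypes that give nothing but callus on the standard recipe can form embryos directly on this one within a month.

Plate three replicates of 15 staged anthers for each genotype and medium. Use a single programme of eight days at 35 °C in darkness, then 25 °C with 16 hours of diffuse light daily. Record embryos apart from callus, starting in the first week.

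Success is not assured, as the alternative has been tried in little material. Any improvement should be credited to the whole formulation, because salts, sugar, hormones and gelling agent all change.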